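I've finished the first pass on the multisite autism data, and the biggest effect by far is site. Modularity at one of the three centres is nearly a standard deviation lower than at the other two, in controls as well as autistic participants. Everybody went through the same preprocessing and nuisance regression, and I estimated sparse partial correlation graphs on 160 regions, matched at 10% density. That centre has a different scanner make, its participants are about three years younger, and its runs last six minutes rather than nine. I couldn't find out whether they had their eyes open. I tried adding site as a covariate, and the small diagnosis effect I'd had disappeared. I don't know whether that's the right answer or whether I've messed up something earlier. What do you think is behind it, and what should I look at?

My best bet is the shorter runs. Partial correlations among 160 regions need a lot of data, and with fewer frames, more of your fixed 10% of edges will be noise, which lowers modularity. I'd check in this order:

1. Cut the nine-minute runs to six and repeat denoising and graph estimation, including penalty selection. If modularity falls towards the third centre's, duration explains that much of the gap. Use matched lengths, also checking usable frame counts, since repetition times may differ.
2. Younger participants usually move more, and graphical lasso graphs at 10% density can stay sensitive to motion. Compare framewise displacement, then see whether the gap shrinks in controls matched for motion and age. If so, tighten the motion cleanup and adjust for both. If you haven't already, try regressing out the global signal before fitting (adding it as a node is unlikely to help), and compare both versions, since regression can distort group differences.
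3. If a gap remains, suspect the scanner. Compare temporal signal-to-noise, smoothness and coverage, and drop poorly covered regions for everyone. Eye status could contribute, but can't be separated from scanner here.

Keeping site in the model is right, and nothing you describe suggests a mistake. Tabulate diagnosis by site, because unequal proportions could have produced your original effect. Then estimate the effect within each centre, adjusting for age, sex and motion, and pool the estimates. If they sit near zero, report that with the confidence interval. Similar estimates with wider intervals mean it's inconclusive. ComBat can help with residual scanner differences, but can't untangle diagnosis from site.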